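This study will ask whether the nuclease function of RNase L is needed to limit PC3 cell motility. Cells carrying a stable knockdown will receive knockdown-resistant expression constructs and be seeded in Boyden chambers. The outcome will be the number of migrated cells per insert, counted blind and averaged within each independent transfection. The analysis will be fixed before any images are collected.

**Rationale.** No conclusion will rest on nuclease-dead R667A alone. It fails to restore suppression of PC3 migration, whereas Y312A, which alters a 2–5A contact, restores it. Neither cleaves rRNA detectably in HeLa cells stimulated with poly(I:C). Because support for such rescue is limited to Y312A, that mutant will not be decisive alone either.

**Primary comparison.** Every experiment will include empty vector, wild type, R667A and Y312A. The single substitution is specified because the double activator-binding mutant K240/274N does not rescue. Provided that wild type suppresses migration, rescue will be calculated from mean counts as (vector − construct) / (vector − wild type) and reported with a confidence interval. Zero indicates no rescue, and one indicates wild-type rescue.

**Construct eligibility.** A failure will be interpreted only when immunoblotting shows expression comparable to wild type. Cleavage of rRNA after poly(I:C) will be measured in the same PC3 populations, since weak or selective activity in prostate cells has not been ruled out for Y312A. A rescuing mutant with residual activity will be replaced.

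**Domain deletion.** Residues 1–335, comprising intact ankyrin repeats and no nuclease domain, will be scored by the same formula. This fragment reduces androgen signaling when overexpressed in cells that retain RNase L, but an effect on migration has yet to be shown. Its failure will not count as proof that catalysis is needed, because truncation itself can remove function. The shorter E265X, for instance, restores neither phenotype.

**Knockout confirmation.** Fragment rescue will be retested against vector and wild type in RNase L knockout PC3 cells to exclude a contribution from endogenous protein.

**Decision rule.** If all eligible inactive mutants fail, a catalytic requirement will be retained as a working model without being claimed as demonstrated. Mixed results will be reported as unresolved. If a mutant rescues without detectable activity and the deletion rescues knockout cells, catalysis will be judged dispensable for limiting PC3 migration.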